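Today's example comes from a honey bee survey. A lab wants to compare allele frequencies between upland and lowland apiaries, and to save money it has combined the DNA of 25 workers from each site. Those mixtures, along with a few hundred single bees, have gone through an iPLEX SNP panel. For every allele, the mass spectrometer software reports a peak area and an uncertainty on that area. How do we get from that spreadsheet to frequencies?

Subtract each uncertainty from its own area first, in single bees and mixtures alike. Why? An allele that isn't there often still receives a little area. Put a false 3 beside a true 20, and a homozygote drifts about a tenth of the way along our scale. Subtraction can pull such points back, while heterozygotes, with two substantial peaks, hardly move.

Call the corrected A and B areas x and y. Drop assays where they total less than about 3, zero any remaining negatives, and take p = atan2(y, x)/(π/2), in radians.

Next, average p for each genotype among your called bees, SNP by SNP. Assign the AA, AB and BB means frequencies of 0, 0.5 and 1, join them with straight lines, and read off each mixture, clamping at the ends. You need all three anchors, since homozygotes can sit far inside the scale, where correcting heterozygote imbalance won't fix them.

The evidence for subtraction is thin, so plot your clusters both ways, and check that rare alleles survive in mixtures of known bees.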